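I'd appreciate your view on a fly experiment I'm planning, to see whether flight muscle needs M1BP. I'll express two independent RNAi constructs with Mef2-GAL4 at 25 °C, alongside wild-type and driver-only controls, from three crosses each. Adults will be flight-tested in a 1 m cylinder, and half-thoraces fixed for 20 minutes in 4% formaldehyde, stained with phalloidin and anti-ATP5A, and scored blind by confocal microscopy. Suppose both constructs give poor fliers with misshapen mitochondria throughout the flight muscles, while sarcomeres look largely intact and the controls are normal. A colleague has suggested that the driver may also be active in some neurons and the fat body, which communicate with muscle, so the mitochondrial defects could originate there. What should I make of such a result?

I'd start by comparing the direct route with the one your colleague proposes. Mef2-GAL4 is strongly active in the flight muscle lineage, including the roughly four days of pupal development at 25 °C. Knockdown typically takes a day or two, so M1BP should be depleted while the fibres are growing enormously and filling about a third of their volume with mitochondria. That is when a shortfall in transcription would hurt most.

The driver does have some neuronal activity, and that could contribute to poor flight. To explain the mitochondria, though, knockdown in a subset of neurons, or any weaker expression in fat body, would have to remodel them throughout the muscles while strong knockdown within those same fibres did little. I'd also expect serious denervation or nutrient shortage to tend to affect muscle growth. Intact sarcomeres don't exclude a remote signal, but nothing here calls for one.

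I also wonder whether slow fixation could distort the mitochondria. Formaldehyde diffuses through roughly 200 micrometres of exposed tissue within a minute or a few, comfortably inside your 20 minutes. Crosslinking is slower, but normal controls processed identically argue against an artefact.

I would read the result as good evidence that flight muscle needs M1BP for normal mitochondrial morphology and, most likely, for flight, with two independent constructs making off-target effects unlikely. A muscle-autonomous requirement is much the likeliest explanation, so I'd proceed as planned. If you later want to demonstrate autonomy formally, repeat the knockdown with the flight muscle driver Act88F-GAL4.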